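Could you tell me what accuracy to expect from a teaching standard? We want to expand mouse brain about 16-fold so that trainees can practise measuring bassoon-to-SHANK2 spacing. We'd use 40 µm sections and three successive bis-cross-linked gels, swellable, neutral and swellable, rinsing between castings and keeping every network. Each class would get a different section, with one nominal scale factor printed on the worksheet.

Your shared scale factor depends on nested networks swelling predictably. When one polymer is made inside another, though, any reactive stubs on the older one can become junctions between them, adding constraints that neither recipe specifies.

Bis supplies those stubs whenever one of its two vinyl groups goes unused. Rinsed gels keep them, and the next casting can bond there. This probably makes expansion lower or less uniform, by an amount I can't predict. The spacing should be about 150 nm, but an underexpanded section would read short with your printed factor, and trainees might be blamed for measuring badly.

I would deactivate the stubs with radicals while no monomer is present. Rock the expanded first gel in 0.2% ammonium persulfate plus 0.2% TEMED in pure water for 2.5 hours at 37 °C. Wash for half an hour at that temperature and half an hour at room temperature, then label. Treat and wash again after the neutral gel, checking both fluorophores. Compare one unquenched section to see what you gain, and give each class a factor measured from its own section's landmarks.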